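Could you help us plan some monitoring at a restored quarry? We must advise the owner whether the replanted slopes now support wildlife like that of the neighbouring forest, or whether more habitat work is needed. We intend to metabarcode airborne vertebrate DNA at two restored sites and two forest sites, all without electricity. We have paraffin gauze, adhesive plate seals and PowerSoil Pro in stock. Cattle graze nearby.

Change your supplies first. Missed species can make similar sites look different, while easily detected cattle make a weak workflow look healthy.

1. Buy dry sterile cotton gauze and DNeasy Blood & Tissue. Together they can recover about twice the taxa that paraffin gauze manages at best. You need both, because much of the benefit disappears with other kits, especially bead-beating ones such as yours. Paraffin may interfere with the chemistry, although that is unproven.

2. Leave the seals behind. They tend to yield multiple non-specific PCR products despite troubleshooting. If any have already gone out, amplify a few extracts and run a gel before paying for libraries.

3. Run a small pilot, since the evidence covers few conditions and does not separate material from size and mounting. Place equal-sized cotton and paraffin collectors next to each other and draw lots for extraction kits.

4. For the survey, mount cotton about 7.5 cm square on decontaminated steel rings, exposed to falling and windblown particles. Hang more than twelve per site from branches over the same two days. Include field blanks, and store everything at −20°C.

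5. Process each square whole to limit handling. Lyse for one hour with no bead beating. Elute twice with 50 µL, incubating for five minutes before the first spin.

6. Amplify with a mammal pair plus human blocker and with a general vertebrate pair, since either alone may miss about a third of the taxa. Begin with 40 cycles, adjust until the bands are clean and correctly sized, and pool triplicate reactions for sequencing.

7. List domestic animals separately. Calculate wild taxa per collector, draw each site's accumulation curve, and add collectors while the curves rise.

8. Compare the wild communities at equal effort. Detections are sporadic, so confirm any important apparent absence with cameras or field surveys before advising the owner to pay for more habitat work.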